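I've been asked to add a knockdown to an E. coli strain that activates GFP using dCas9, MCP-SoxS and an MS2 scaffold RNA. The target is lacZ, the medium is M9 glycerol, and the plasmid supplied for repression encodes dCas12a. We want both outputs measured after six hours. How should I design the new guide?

Adding a second guide makes me think about sharing, since a stronger binder can deprive a weaker one of a common partner. With dCas9 doing both jobs, plain sgRNA can suppress activation even untargeted, apparently by outcompeting the scaffold RNA. Reports are mixed, but there I'd check, and put MS2 on both guides, since that still represses downstream of promoters.

That requires one protein accepting both guides, however. My repressor is dCas12a, and neither protein loads the other's RNA. I'll use an ordinary Cas12a crRNA, targeting the template strand early in lacZ beside a suitable PAM, and confirm both outputs with the usual induced and uninduced cultures.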